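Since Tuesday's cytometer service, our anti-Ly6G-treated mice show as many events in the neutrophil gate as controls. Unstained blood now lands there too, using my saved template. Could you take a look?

Most likely the service changed the detector response, so your saved gate now includes autofluorescent or negative cells. Unstained blood landing there points to the measurement, so these counts don't show that depletion has failed. I'd check the following, in order.

1. Reset the voltages and gate. Overlay unstained files from before and after Tuesday. If the negatives have moved up, run QC beads, adjust voltages to recover your previous bead medians if you have them, and record fresh single stains for compensation. Redraw the gates using control blood and fluorescence-minus-one controls.

2. Confirm the channel assignments. Ask the engineer whether filters or the configuration changed, and check that each single stain appears in the expected detector. If it doesn't, restore the configuration or rebuild the template.

3. Look for debris or carryover. Run clean buffer, and if events still fill the gate, clean the fluidics and check the threshold. Backgate your blood events onto scatter to confirm that they are cells.

If your gate uses scatter alone, unstained granulocytes belong there. In that case, check whether shifted scatter has brought other leukocytes into it, and add fluorescent markers.

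For the next run, take unstained, stained control and stained treated blood together, with counting beads. The final fluorescence gate should be nearly empty in the first, well populated in the second and much reduced in the third. Injected anti-Ly6G masks the staining epitope, so identify neutrophils as CD11b-positive, Ly6C-intermediate cells lacking CD115 and Siglec-F.

Files acquired since Tuesday can probably be regated against same-day controls, provided the populations are on scale and separated. Keep dosing on schedule meanwhile. If doubt remains, use another cytometer or do a differential on a blood smear. Should that confirm neutrophils in treated mice, you may also have marrow rebound, which is common within about a week of dosing.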